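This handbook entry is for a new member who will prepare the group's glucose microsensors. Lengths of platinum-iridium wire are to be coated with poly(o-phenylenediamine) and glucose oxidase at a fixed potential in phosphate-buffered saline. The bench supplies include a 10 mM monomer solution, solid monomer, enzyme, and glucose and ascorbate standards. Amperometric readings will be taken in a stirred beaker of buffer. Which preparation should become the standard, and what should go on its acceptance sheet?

A hasty sign-off reading "over 99% of ascorbate blocked" would accept films from 10 mM monomer, which have about 50-fold less glucose sensitivity than films from 300 mM. Both meet that standard.

1. Make up 300 mM monomer with 5 mg/mL enzyme. Start here because monomer concentration strongly affects the signal, and the lowest adequate level is unknown.
2. Coat several wires for 15 minutes at +0.7 V versus saturated calomel, and several more identically at 10 mM. Results differ between labs, so we need our own comparison.
3. Enter each glucose calibration slope on the sheet, since it reveals the loss that blocking hides.
4. Enter the current for 1 mM ascorbate divided by that for 1 mM glucose. This expresses interference relative to the signal, and lower is better.
5. Economize on enzyme first. At 300 mM, 1 mg/mL preserves sensitivity and selectivity but costs roughly a quarter of the maximum current.
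6. Make 300 mM the standard if it clearly wins on both entries. Otherwise, retain 10 mM.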